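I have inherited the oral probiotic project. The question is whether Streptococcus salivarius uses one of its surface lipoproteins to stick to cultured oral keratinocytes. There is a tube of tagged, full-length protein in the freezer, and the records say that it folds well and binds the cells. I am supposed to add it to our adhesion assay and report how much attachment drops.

I need to know whether it also sticks to the streptococci. If so, it could link them to keratinocytes and push adhesion up, even tenfold, hiding any competition. I'll check by flow cytometry against antibody alone. If it binds, I'll express only the ligand-binding domain and verify that this binds keratinocytes but no longer binds bacteria. Then I'll test fragment, whole protein and an irrelevant control on one plate. Fewer bacteria per cell than control with the fragment, and more with the whole protein, would support bridging and a role in attachment.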